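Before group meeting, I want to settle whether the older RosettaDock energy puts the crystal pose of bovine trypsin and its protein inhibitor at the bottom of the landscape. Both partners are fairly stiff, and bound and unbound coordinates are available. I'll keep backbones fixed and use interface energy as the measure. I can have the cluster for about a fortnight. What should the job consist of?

The hard part is finding worthy opponents. I put the native in its funnel myself, but wrong funnels count only if my search finds them. Even 120,000 random-start decoys can leave deeper ones nearly empty, and then I'd endorse a faulty energy. That is probably because each short search stays near its start and refinement is local, though the searches may instead get there and optimise poorly.

So I'll spend a similar budget on ReplicaDock, which reaches lower refined energies and often shows these funnels. I'll take the whole package, including its moves and pose selection.

First come four low-resolution trajectories, each with five million unbiased Monte Carlo steps and three temperatures running from bound to unbound, tuned to about 25% exchange. I'll try swaps and store poses at 1,000-step intervals. An encounter constraint with an 8 Å gap keeps the proteins close. Two of the four get their contact reward capped at −10 Rosetta units.

Next I'll remove just the hottest level and anything with interchain_cen above 10, and refine the remainder, around 36,000 poses. The unbound monomers, superimposed on the crystal complex, get 1,000 runs of that same refinement. Both sets go on one plot of interface energy versus interface RMSD.

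Any populated funnel beneath the native must then hold up with bound backbones and matched refinement effort. Otherwise I might blame the score for a handicap in my setup.

My fallback is refining the best 36,000 of 54,000 ZDOCK poses the same way. Its search is about a hundredth of the cost, with generally higher energies and slightly fewer funnels. Neither route rules out a missed basin.

A clearly deeper funnel that holds up means failure. If the native remains lowest with unbound backbones, and independent trajectories with matching caps fill the same regions, I'll pass it provisionally. Any other outcome I'll present as inconclusive.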